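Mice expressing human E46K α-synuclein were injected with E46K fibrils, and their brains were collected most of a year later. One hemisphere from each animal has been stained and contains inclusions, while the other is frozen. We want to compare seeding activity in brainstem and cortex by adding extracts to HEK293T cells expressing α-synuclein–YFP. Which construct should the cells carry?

Start from what produces a fluorescent spot. The reporter must first adopt the seed's fold, which argues for E46K.

The aggregate must then persist. If aggregates multiply at rate k and cells double in time T, a simple model gives the number per cell as N(t) = N(0) × exp[(k − ln 2/T)t]. Neurons do not divide, so even a small k produces inclusions over months. HEK293T cells double about daily, so aggregates thin out unless k exceeds roughly 0.7 per day. A perfectly matched reporter can therefore stay at background.

The reporter thus needs speed as well as compatibility, and A53T accelerates aggregation. **Use full-length α-synuclein–YFP carrying both E46K and A53T.**

After about four days, divide total aggregate fluorescence by cell count, and compare it with the same line given control-inoculated brain. Confirm that leftover inoculum would fall well below the detection limit.

This kinetic explanation has not been tested directly, and evidence for the construct is limited. Before comparing regions, run inclusion-positive brain on E46K reporters with and without A53T.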